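With a fluorescent reporter virus, it seems safe to assume that brighter cultures are more infected. However, a virus that fuses and kills cells also extinguishes their glow. A devastated culture can match one partly protected by a drug, so the drug appears useless.

In zebrafish retina, a reporter that reliably labels resting macrophages is missing from many apparent macrophages after injury, possibly because recruits switch it on slowly. The mechanisms need not be alike. In each case, the more damaged sample has more cells that go unseen.

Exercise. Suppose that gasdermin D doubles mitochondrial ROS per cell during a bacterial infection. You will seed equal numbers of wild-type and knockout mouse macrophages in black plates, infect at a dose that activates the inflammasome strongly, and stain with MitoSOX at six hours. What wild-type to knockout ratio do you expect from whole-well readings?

Solution. The groups suffer unequal damage, and damage takes cells out of the measurement. Wild-type wells resemble the untreated culture or injured retina, since their cells rupture while knockouts persist. Signal is roughly retained cells multiplied by signal per cell, so expect a ratio below two. If half the wild-type cells are lost, it will be about one, falsely suggesting that gasdermin D does nothing.

Independent stains find the missing cells in the first two cases, but here the loss must be prevented. Include both genotypes, infected and uninfected, with and without 5 mM glycine, which blocks the final rupture and leaves gasdermin pores open. Add it one hour before infection and keep it in all staining, washing and reading solutions. Confirm that wild-type release of lactate dehydrogenase, a measure of lysis, drops to about the knockout value. In those protected wells, the ratio should move back towards two.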